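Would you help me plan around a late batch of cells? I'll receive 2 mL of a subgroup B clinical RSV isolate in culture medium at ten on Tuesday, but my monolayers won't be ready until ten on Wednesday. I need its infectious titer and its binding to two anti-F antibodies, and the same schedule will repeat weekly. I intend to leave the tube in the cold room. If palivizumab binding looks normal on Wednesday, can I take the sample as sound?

No, because palivizumab reports total F, which stays level even in badly damaged virus. In a cold-sensitive clinical isolate, 24 hours in suspension at 4 °C wipes out essentially all infectivity and more than half of the prefusion F signal. At 20 °C, infectivity largely survives and prefusion signal falls less.

Isolates differ, and your hold will recur weekly, so use the first delivery to choose its temperature. Borrow ready monolayers that Tuesday, and titrate and dot blot one portion on arrival. Hold two more portions for 24 hours, one at 4 °C and one at 20 °C, and repeat both measurements. Probe separate blots with prefusion-specific AM22 at 1:500 and palivizumab at 1:1000, then express AM22/(AM22 + palivizumab) relative to Tuesday's value. Judge infectivity by the titers, since noninfectious virus can still bind plenty of AM22.

The cold room is fine if its readings remain near baseline, while substantial losses at both temperatures call for seeding cells earlier. If your isolate is sensitive, expect a much higher titer from the warmer portion, and keep each later delivery at 20 °C until Wednesday.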